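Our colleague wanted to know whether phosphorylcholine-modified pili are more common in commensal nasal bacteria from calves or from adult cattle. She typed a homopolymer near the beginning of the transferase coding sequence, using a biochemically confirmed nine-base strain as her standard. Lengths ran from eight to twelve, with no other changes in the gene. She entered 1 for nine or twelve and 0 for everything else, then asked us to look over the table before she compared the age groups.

The table records reading frame correctly, but the comparison needs a second column for function. Twelve bases give the transferase one more amino acid than her standard has, and so small a change can leave an enzyme without detectable activity. If that allele is commoner in one age group, counting it as active could create or conceal a difference.

In the new column, nine should be ON, and eight, ten and eleven OFF. Twelve should be unresolved, entered as missing. For each age group, she should give bounds of ON/total and (ON + unresolved)/total.

She should not simply change twelve to 0, since such sensitivity has been shown for only one enzyme. She can settle it by blotting denatured samples from several independent twelve-base isolates next to nine-base and frameshifted controls. She should retype those cultures and confirm that they make pilin, or a blank lane will mean little. Consistent modification earns an ON call, and consistent absence an OFF call. Mixed results should send her to the other pathway genes.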